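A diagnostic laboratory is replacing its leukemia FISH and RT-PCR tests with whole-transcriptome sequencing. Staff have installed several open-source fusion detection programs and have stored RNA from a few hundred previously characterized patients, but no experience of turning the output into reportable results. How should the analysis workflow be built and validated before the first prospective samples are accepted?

Build one version-locked pipeline that merges two or three callers, such as Arriba, STAR-Fusion and FusionCatcher. Review calls made by two programs, plus known leukemia fusions from any, and exempt those drivers from artifact filtering. When building an artifact list from your tuning samples, record which programs made each call and count only those where two agree, or one noisy program can make a real fusion look common.

Tune on a third of the stored samples, then validate blind on the rest, covering every fusion currently tested and including negatives. Set acceptance criteria first: detecting 59 of 59 positives supports 95% sensitivity with 95% confidence. Establish reproducibility, minimum RNA quality and depth, and detection limits by dilution.

Write reporting and confirmation rules, then run alongside existing tests for two to three months. Keep rapid PML::RARA testing, quantitative PCR for residual disease, and FISH for deletions and for IGH and MECOM rearrangements, which often produce no fusion transcript.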